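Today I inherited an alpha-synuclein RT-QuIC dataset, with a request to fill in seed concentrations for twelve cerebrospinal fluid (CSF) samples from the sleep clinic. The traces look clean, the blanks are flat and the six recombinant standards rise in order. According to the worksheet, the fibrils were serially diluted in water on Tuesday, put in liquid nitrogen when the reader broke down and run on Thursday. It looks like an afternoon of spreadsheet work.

The standards were frozen after they had been diluted in water. Even one cycle can bring their lags well forward, and five push them further, while seeds in CSF show no clear change. Fast standards would make my twelve samples read low. The weakest points move most, so I cannot just slide the line back. Nor will the seeds' own thioflavin T signal settle it, since that can fall while activity rises.

I need a rerun, with an untouched aliquot of concentrate freshly diluted in seed-negative CSF. I will mark the last baseline readings blind, fit lag = a − b × log10(concentration) along the straight stretch and read the samples from that.

I also cannot predict whether CSF will quicken or delay our reaction, because laboratories disagree. Equal spikes into several negative donors and water will tell me. A donor shift of Δt multiplies the estimate by 10^(−Δt/b), so I will report approximate values with that spread.

Since the freezing effect rests on slim evidence, I will also compare whole series in both diluents after zero, one and five cycles.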